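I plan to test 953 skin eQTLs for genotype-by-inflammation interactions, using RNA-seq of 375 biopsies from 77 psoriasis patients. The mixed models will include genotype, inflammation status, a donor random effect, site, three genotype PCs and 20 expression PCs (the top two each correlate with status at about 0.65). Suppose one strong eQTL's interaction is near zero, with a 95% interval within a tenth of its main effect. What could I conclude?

Expression PCs absorb variation shared across many genes, while the interaction term asks whether one variant's allelic effect differs between inflamed and uninflamed skin. Could PCs that track inflammation erase that difference? They would need to track this particular genotype-by-status pattern, which a single local eQTL contributes almost nothing to. Correlation with status mainly affects the status coefficient, and any lost precision is already in your interval.

You could therefore conclude that this eQTL has essentially the same effect in inflamed and uninflamed skin in these patients, with any difference bounded at about a tenth of the main effect on your expression scale. That narrow interval is positive evidence of stability.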